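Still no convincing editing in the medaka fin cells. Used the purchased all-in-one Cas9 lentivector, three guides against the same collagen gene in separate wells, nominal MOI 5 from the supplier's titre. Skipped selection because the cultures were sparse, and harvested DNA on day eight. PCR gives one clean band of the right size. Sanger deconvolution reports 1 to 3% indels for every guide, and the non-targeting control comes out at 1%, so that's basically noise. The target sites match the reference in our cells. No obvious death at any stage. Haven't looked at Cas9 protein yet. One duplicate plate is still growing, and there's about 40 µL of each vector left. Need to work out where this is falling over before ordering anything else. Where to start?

I'll start with delivery, because my best bet is that few cells were transduced. The supplier's titre probably comes from human cells at 37 °C and could greatly overstate infection of cooler medaka cultures. Without selection, rare edits would disappear into the noise.

I'll split the duplicate plate, keep some growing, and run vector qPCR against a single-copy medaka gene, with untransduced cells as background. The day-eight DNA gives a first look today, although plasmid carryover could inflate it. I'll also stain for Cas9, using a few microlitres of vector on HEK293T cells as a positive control.

If vector DNA is scarce, I'll try selecting part of the duplicate alongside untransduced cells, and retest infection at 32 to 33 °C with 4 to 8 µg/mL polybrene and a heat-only control. Plenty of vector without Cas9 would point to its promoter, calling for one proven in medaka. If Cas9 is present, I'll suspect guide expression, since human U6 can work poorly in fish and may need replacing with medaka U6. Three bad guides are less likely.

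Unless selection or warming rescues editing, I'll order Cas9 protein and synthetic guides for electroporation, which bypasses the virus and both promoters, and check indels after three to five days.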